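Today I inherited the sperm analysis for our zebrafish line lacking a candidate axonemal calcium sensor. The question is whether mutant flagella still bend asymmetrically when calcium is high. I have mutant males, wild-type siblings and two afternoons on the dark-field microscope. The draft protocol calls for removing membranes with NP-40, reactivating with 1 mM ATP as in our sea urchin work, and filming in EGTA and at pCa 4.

A rushed run could tell me that calcium stops both genotypes, when the real trouble would be too much ATP alongside it. In demembranated zebrafish sperm, higher ATP buys speed at the cost of active cells, and at pCa 4 beating can disappear by roughly 150–200 µM. Our draft is far above that.

The first afternoon therefore goes to wild-type sperm at 50, 100, 150 and 200 µM ATP, crossed with 0.1 mM EGTA or 0.1 mM CaCl₂. I will hold ADP at 50 µM to narrow the spread of frequencies. That ceiling is not well established across buffers, so my own counts will decide. I want the concentration with the largest share of steady beaters in calcium, however sluggish they look, and both genotypes will then get it in both solutions.

On the second afternoon I will film head-attached cells at about 100 frames per second. Pooling tangent angles from at least five frames of one cycle, I will fit θ(s) = κs + b against arc length s. I will report |κ| as asymmetry, beside each group's beating fraction.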